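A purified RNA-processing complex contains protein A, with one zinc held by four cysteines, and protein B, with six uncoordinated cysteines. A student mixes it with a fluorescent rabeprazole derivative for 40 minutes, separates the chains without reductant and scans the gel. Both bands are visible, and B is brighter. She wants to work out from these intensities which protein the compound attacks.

Choosing B would confuse the label's final position with its point of entry. Suppose the probe first forms a disulfide at A's zinc site. Free thiols can then release it or transfer it, so:

Signal on A = captured − released − transferred.

In a simple model, the fraction of adduct staying put for time t is exp(−kSt), where S is the effective free thiol concentration and k is the exchange constant. Quenching at the end recovers nothing. Both S and t must be small during labelling.

N-ethylmaleimide (NEM) lowers S while largely preserving capture, because zinc protects its ligands from alkylation. Modified sites lose zinc and expose new thiols, so NEM must also stay present.

The procedure follows. At room temperature, in pH 7.5 buffer without reductant or chelator, apply fresh 20 mM NEM for 10 minutes. Add half a volume of 3 µM probe, then non-reducing sample buffer 2.5 minutes later.

Transfer predicts that A brightens as B dims. The effect's size is poorly established, so check it at 0, 1, 10 and 50 mM NEM.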